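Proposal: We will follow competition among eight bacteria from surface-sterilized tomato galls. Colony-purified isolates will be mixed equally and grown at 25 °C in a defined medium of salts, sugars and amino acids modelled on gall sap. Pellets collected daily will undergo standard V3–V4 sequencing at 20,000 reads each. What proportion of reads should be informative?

Review: Broad primers on gall-derived material initially caught my attention, because an assay that recognizes both a rare target and its abundant host mostly reports the host. With gall tissue, chloroplast and mitochondrial genes can swamp even discriminating V5–V7 libraries. This varies among labs, so anyone extracting tissue should check a pilot and add host-matched C3-spacer blockers if needed.

That competition requires plant DNA in the tube, however, and your design supplies none. Colony purification leaves the tissue behind, and the medium imitates sap using defined chemicals.

Expect essentially all quality-filtered reads to be bacterial, as you can confirm when assigning them to the eight isolates. Blockers would have nothing to block. I support using the standard primers and the proposed 20,000 reads per pellet, with the same protocol at every time point.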